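H1-Maroon1 is a histone fused to a far-red fluorescent protein, and it lights up chromosomes in a kit for timing the cell cycle. Stably expressed in human U2OS cells, it can retard their proliferation, possibly because the extra histone disrupts chromatin. Comparison with unlabelled parental cells is the appropriate check.

Calcium indicators can disturb their hosts too. Slow, sensitive versions, strongly expressed in the mouse dentate gyrus, make normally quiet neurons excitable enough to cause seizures, while a faster version is much less troublesome. Both cases show that a reporter is also a treatment, whose consequences depend on the construct chosen.

**Worked case**

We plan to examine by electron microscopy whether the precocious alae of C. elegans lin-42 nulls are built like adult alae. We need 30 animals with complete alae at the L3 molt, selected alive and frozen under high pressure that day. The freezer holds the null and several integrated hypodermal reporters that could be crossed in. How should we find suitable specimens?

Selection by fluorescence would require the cells building the structure to carry a construct, which might change what they build. The hypodermis corresponds to the dividing cells or neurons, and the array to their reporters. Those examples err in opposite directions, so the direction here has to be learned from worms. It is downward, and a harvest planned from the usual penetrance could yield nothing.

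About two thirds of unmarked nulls reaching this molt have complete alae, but with scm::gfp essentially none does, and with mlt-10::gfp few do. Select unmarked animals by DIC, staging them by vulval invagination. Since roughly three quarters arrest young and the rest develop asynchronously, run a pilot to learn what fraction can be caught at this molt in one day, then hatch enough eggs onto food across uncrowded plates to supply 30 with complete alae. Should a fluorescent guide be needed, choose elt-5::his-24::mCherry, which largely preserves complete alae, and compare its yield with the unmarked strain's before booking the freezing session.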